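A peptide engineer would naturally assume that a tagged substrate which suits one ring-forming enzyme will suit another, given the right leader sequence. Yet the FLAG detection tag can prevent modification by the enzyme ProcM, possibly through its dense charge, so a working enzyme looks dead. Anything attached for detection becomes part of the molecule being tested.

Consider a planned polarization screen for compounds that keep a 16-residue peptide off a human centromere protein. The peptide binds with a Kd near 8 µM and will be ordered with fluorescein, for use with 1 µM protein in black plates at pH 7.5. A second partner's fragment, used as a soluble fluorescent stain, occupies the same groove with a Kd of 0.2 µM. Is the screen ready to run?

Here too, an untested derivative is trusted to represent its parent, although added bulk or charge can spoil old contacts and create new ones. Fluorescein corresponds to FLAG, and the peptide to the substrate. Labelling can make a soluble peptide insoluble. That is only a suspicion for this sequence, but it would leave a sound target looking unscreenable. Exchanging tags, which helps with ProcM, would not cure a second problem: at this affinity, only about a tenth of the tracer would be bound.

The plan should change. A tracer need only report on the right site, so label the tighter fragment and order the 16-residue peptide unlabelled. Confirm the tracer's solubility and Kd in assay buffer. If 0.2 µM holds, 20 nM tracer needs about 0.21 µM protein for half binding. Then titrate the unlabelled peptide to about 160 µM, and require a sigmoidal fall towards free-tracer polarization before screening.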